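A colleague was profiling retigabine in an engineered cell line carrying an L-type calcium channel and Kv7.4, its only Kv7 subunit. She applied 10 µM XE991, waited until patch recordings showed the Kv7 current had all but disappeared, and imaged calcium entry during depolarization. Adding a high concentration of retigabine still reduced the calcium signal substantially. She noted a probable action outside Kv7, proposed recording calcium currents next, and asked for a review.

The only Kv7 subunit here is Kv7.4, which is sensitive to XE991, as her recordings bear out. An opener's persisting effect can mislead when cells rely on Kv7.5-containing channels. Those keep about half their current in 10 µM XE991, enough for retigabine to raise it above the starting level. Kv7.4 keeps little and barely recovers. Her interpretation is reasonable, and she should proceed as proposed.

1. Set up whole-cell recording of the L-type current, using cesium in the pipette to suppress potassium currents and barium or calcium as the charge carrier.

2. Hold the cells near −80 mV and step to around 0 mV at regular intervals until the response is stable. Keep XE991 in the bath to match the imaging conditions.

3. Apply retigabine at several concentrations, including the one used for imaging, and then wash it out. Run vehicle controls for the same duration, because calcium currents often run down.

4. Finish with an L-type blocker such as nifedipine to confirm the identity of the current and define the background to subtract.

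5. Calculate fractional inhibition as 1 − (current in retigabine/current before retigabine), allowing for rundown. Compare the effective concentrations with those that reduced the fluorescence signal.

Reversible inhibition over a matching range would support a direct action on the calcium channel. If the current is unaffected, she should consider other parts of calcium handling or interference with the dye.

Laboratories report mixed results for this drug pair, so sensitivity is worth checking in whichever cells are used. Her patch recordings already provide that check and should accompany the imaging figure. The note can stand as written, with the conclusion limited to this line and the retigabine concentration she tested.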